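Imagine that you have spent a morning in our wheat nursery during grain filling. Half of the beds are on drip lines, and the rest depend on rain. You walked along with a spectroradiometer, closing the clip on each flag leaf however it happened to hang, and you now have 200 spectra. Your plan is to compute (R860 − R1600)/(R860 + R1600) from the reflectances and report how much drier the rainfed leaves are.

Now flip one leaf over. Its water hasn't changed, but your answer has. The underside returns more near-infrared and less at 1600 nm, so it scores wetter. Yet the strong water bands, at 1400 and 1900 nm, favor the top! Your index is probably picking up anatomy or dry matter, and that can rival irrigation.

So go back and scan both sides. Test every index for side, watering and their interaction, keeping each leaf's readings paired. Then stick to one side, or fit the PROSPECT model for equivalent water thickness, which seems unaffected by flipping.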